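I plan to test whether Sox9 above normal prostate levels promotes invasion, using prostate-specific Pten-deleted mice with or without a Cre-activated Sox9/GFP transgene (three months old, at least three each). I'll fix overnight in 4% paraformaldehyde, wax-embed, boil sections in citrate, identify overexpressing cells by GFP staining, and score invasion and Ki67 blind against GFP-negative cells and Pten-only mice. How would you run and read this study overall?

The first question is whether GFP identifies cells with extra SOX9. Both come from the same Cre-activated transgene, so their expression should be closely linked. Pten loss can raise endogenous SOX9, but the transgene adds to that supply. For the classification to fail, its contribution would have to be negligible or offset across most labelled cells, and nothing here suggests that. Occasional misclassification would mainly shrink a difference. SOX9 staining on a few matched sections is enough to confirm the increase. Wax processing and boiling destroy much of GFP's native fluorescence, but antibody detection after citrate retrieval is routine.

A second concern is what the GFP-negative cells represent. Cre activity is mosaic, so some will have escaped Pten deletion as well as transgene activation. Comparing labelled tumour cells with normal epithelium would exaggerate the effect of Sox9. The Pten-only mice already protect against this, and the internal comparison can be restricted to lesions showing PTEN loss or strong phospho-AKT.

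Invasion also needs a firm definition, since crowded intraepithelial lesions cut tangentially can look invasive. Requiring epithelial cells beyond a breached laminin or smooth muscle actin boundary, confirmed on neighbouring sections, deals with this. Three months is a useful age, because Pten-only prostates should mainly show intraepithelial neoplasia with limited invasion, leaving room to see acceleration.

The study can run essentially as planned. Use serial sections from matched lobes, with GFP and Ki67 co-stained, and take invasion per mouse against Pten-only animals as the main comparison. More invasive foci, composed largely of GFP-positive cells, would support the conclusion that extra Sox9 promotes invasion in Pten-deficient prostate. Higher Ki67 alone would show only increased proliferation, and no difference in three mice would argue only against a large effect at this age.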